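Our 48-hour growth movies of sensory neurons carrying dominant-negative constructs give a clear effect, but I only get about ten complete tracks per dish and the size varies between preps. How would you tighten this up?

I would image more fields and treat each prep as a paired experiment. Run control and dominant-negative together in a multiwell glass-bottom dish, and mark 30 to 50 positions per condition at 10x, choosing moderate expressers before outgrowth.

Check why tracks end. If axons leave the field, tile with overlap; if they cross, plate more sparsely; if focus drifts, use hardware autofocus and an hour's equilibration. If cells die, use phase contrast every 15 minutes with only occasional fluorescence. If mainly dominant-negative cells die, as can happen with the Golgi-binding AKAP9 fragment, toxicity may be inflating your effect, so try fluorescently marked CRISPR knockout and confirm depletion by staining. Analyse partial tracks too, since keeping only complete ones can exclude the fastest growers.

Effect size normally varies between preps, but standardising animal age, digestion, laminin lot and time since electroporation helps. Aim for four to six preps, scored blind, with prep as the replicate. Fixed sister wells will cheaply add many more length measurements.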